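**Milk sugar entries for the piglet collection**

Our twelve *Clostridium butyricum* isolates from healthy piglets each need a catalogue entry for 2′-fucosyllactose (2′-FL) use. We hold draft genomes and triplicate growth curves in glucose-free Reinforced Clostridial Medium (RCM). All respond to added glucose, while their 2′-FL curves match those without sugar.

1. Check the genomes first. A GH95 fucosidase suggests hidden use mainly if it is secreted or paired with a fucosyllactose transporter.
2. Retest unexplained negatives for 48 hours in RCM and yeast-Casitone medium, with and without 1% 2′-FL. RCM can conceal use despite good glucose growth, although this is unproven for these isolates.
3. Compare supernatants with uninoculated medium by thin-layer chromatography, because turbidity can miss consumption.
4. Enter "user" and the medium when sugar loss accompanies extra growth or acids. Leave today's negatives "undetermined", since they rest on one broth.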